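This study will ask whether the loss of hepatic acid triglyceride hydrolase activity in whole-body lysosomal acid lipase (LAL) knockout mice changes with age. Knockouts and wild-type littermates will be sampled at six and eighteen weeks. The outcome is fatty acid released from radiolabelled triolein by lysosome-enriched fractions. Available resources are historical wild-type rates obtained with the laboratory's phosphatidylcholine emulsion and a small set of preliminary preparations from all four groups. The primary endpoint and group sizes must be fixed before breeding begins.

**Rationale.** The conventional design would retain the existing assay and assume a large fall from the historical mean. We will not use it, because phosphatidylcholine (PC) alone supports LAL poorly. LAL requires negatively charged phospholipids for full activity, unlike other hepatic acid lipases, so knockout totals can be roughly equal to wild-type totals however many animals are used.

**Substrates.** The primary substrate will contain 300 µM triolein, 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. A secondary substrate, with 45 µM PC as its sole phospholipid, will address the other lipases. Dried lipids will be sonicated in 100 mM sodium acetate, pH 4.5, and supplemented with 5% fatty-acid-free albumin.

**Pilot.** All preliminary preparations will be assayed on both substrates under three conditions: vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Samples containing 50 µg protein will receive an equal volume of substrate for 60 minutes at 37 °C, at a fixed detergent concentration.

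**Quality checks.** Lysosomal enrichment will be verified in every group, since accumulated lipid impairs fractionation. The primary substrate should separate the genotypes more widely. Knockouts should be nearly insensitive to Lalistat, and orlistat should abolish most activity in all groups.

**Endpoints.** The primary endpoint is the vehicle rate on the primary substrate. LAL activity, defined as vehicle minus Lalistat, and the resistant remainder will each be reported in nmol per hour per mg. Models will include genotype, age and their interaction.

**Group size.** The pilot difference Δ and SD on the primary substrate give n ≈ 16(SD/Δ)² + 1 per group for 80% power within one age. An interaction of the same size needs about twice as many, and a smaller one needs more.

**Limitations.** Near-normal knockout activity on PC rests on limited evidence and will be checked at each age. Matching totals will not be taken to imply matching enzymes.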